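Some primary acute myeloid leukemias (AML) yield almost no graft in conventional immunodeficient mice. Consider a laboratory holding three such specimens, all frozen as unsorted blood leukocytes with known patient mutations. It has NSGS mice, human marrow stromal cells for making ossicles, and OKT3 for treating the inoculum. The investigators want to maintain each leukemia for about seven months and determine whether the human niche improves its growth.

The decisive choice is to deliver these cells intravenously. Injecting an ossicle appears more economical, but brief treatment with the anti-CD3 antibody OKT3 can fail to control T cells placed there or in bone. With weak AML, graft-versus-host disease may end the experiment before leukemia establishes. Less efficient clearance of coated T cells from a niche is a plausible, untested explanation. Intravenous cells colonize ossicles about equally well and need no irradiation.

1. Implant the stromal cells and allow 4–8 weeks for ossicle formation. Keep some mice without ossicles to measure the niche's contribution.
2. Add 1 µg OKT3 per million leukocytes and incubate for 15–30 minutes. Do not wash.
3. Deliver 0.4–1.0 million cells into each mouse's tail vein.
4. Assess weight and clinical condition regularly. Stain blood about monthly for human CD45, CD3, CD33, CD34 and CD14.
5. Record engraftment when human CD45-positive cells bearing CD33, CD34 or CD14 reach 1%. Separately record T-cell expansion when those bearing CD3 reach 1%, and increase welfare checks.
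6. Collect tissues at about 30 weeks, or sooner at humane endpoints. Examine each ossicle apart from mouse marrow, because weak grafts may be absent from blood.
7. Confirm patient mutations in sorted blasts. Compare variant allele frequencies between the input and replicate mice to assess clonal preservation.

Where local delivery is essential, purify blasts or physically deplete T cells beforehand. About 6 µg OKT3 per million cells can serve for bone injection but needs piloting in ossicles. Thoroughly depleted samples might do better locally, and some specimens will fail by either route.

The evidence is narrow and results elsewhere are mixed, so this advice may not hold in every laboratory. Check it by following T cells in a pilot with a poorly engrafting specimen, since vigorous AML can mask the problem.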